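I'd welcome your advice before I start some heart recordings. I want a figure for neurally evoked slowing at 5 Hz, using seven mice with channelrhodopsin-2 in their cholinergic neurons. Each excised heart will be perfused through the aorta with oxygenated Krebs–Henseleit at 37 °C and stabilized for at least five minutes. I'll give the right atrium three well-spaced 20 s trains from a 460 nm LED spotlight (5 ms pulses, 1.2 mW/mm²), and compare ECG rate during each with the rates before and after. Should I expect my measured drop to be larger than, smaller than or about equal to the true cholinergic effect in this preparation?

Let's put the illuminated period beside its two comparison periods and ask what differs besides acetylcholine release.

First, we are adding light energy, and warming speeds the sinus node, which would hide some slowing. Pulses of 5 ms at 5 Hz give a 2.5% duty cycle, so the mean irradiance is only 0.03 mW/mm². Over 20 s, that delivers 0.6 mJ/mm². Even if a wall 0.3 mm thick absorbed it all and lost nothing, we would get roughly half a degree. With perfusion carrying heat away, we should get a small fraction of that, worth a few beats per minute at most. We expect cholinergic slowing of tens of beats per minute or more.

Next, we have time. A heart only five minutes into perfusion may still be settling, but averaging the rates before and after cancels steady drift, and little curvature should develop over a minute. We just need a level baseline before starting.

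Finally, the period afterwards could contain lingering slowing or a brief rebound. Acetylcholinesterase clears the transmitter quickly and the rate should recover within seconds to tens of seconds, so we can take that window once it has settled. Likewise, we should use the plateau during the train, since including the onset slightly dilutes the drop.

We should therefore expect the measured drop to be about equal to the true cholinergic effect of this stimulus in this preparation. It describes 5 Hz at this irradiance and position, which needn't be the maximum the nerves can produce. We'd average the three trains within each heart and check P waves so that any AV block isn't counted as sinus slowing. A final train under roughly 1 µM atropine should abolish the response and confirm its origin.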